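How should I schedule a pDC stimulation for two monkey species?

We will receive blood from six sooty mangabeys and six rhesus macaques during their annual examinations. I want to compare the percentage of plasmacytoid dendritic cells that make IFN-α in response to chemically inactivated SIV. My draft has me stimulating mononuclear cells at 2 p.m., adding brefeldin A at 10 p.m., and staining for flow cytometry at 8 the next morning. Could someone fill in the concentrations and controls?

Move the brefeldin A to 4 p.m., 2 hours after stimulation. IFN-α induction is already strong by then. Macaque expression stays elevated, but mangabey expression falls back to baseline overnight. Anything secreted before the block cannot be stained, so your 10 p.m. addition could make a vigorous, short mangabey response look absent.

1. Isolate and stimulate the cells as soon as the blood is drawn, with equal handling times for both species. A few hours of waiting may sharply weaken mangabey pDCs, so shift the whole schedule if the examinations are early.
2. Incubate 4 million cells/mL with 1 ng/mL IL-3 for 30 minutes.
3. Add inactivated SIV at 3 µg/mL. Run unstimulated and microvesicle wells as negative controls, and 10 µM CL097 as the positive control.
4. Two hours later, add 10 µg/mL brefeldin A to all staining wells.
5. Harvest 18 hours after stimulation and stain. Report the IFN-α-positive percentage of live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive cells.

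Background should be under 2%, and CL097 should turn a little over half the pDCs positive in either species. With virus, expect about two thirds in macaques and two fifths in mangabeys. Individual mangabeys vary widely, and some virus strains give less.

Before calling any response deficient, measure IFN-α mRNA in unblocked wells at 2, 4, 8 and 18 hours. Fold induction is reference-normalized expression in stimulated cells divided by that in unstimulated cells. Also try blocks at 2, 4 and 8 hours on a single draw, and choose one that catches the shortest response. Strong early mRNA with weak staining should send you back to the block time first. Report size and duration separately, since overnight staining blends them.

The evidence on how much late blocks and processing delays cost is thin. The block comparison checks the first, and holding half a blood sample for a few hours checks the second. Blocking before 2 hours has not been validated, and slower stimuli may need a later addition.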